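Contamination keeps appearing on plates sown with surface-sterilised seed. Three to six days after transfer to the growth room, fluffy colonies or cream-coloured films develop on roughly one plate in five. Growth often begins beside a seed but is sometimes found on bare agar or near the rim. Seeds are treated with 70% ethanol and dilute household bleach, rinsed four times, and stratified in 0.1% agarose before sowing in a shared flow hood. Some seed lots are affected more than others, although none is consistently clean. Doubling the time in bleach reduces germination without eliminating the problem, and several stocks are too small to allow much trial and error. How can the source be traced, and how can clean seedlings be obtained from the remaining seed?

You most likely have contamination carried on the seed, plus some introduced at sowing. Growth beside seeds and differences between lots implicate the seed, while colonies on bare agar or at the rim suggest handling, air or condensation. Check the agarose and rinse water first, though, because they touch every lot after the bleach and could explain why none stays clean.

You can trace this without precious seed. Incubate unopened plates, plates left open in the hood for 30 minutes, plates spotted separately with rinse water and agarose, and plates mock-sown with your usual tips. Add an expendable, badly affected lot sown with fresh sterile solutions. Use about ten plates each, given the one in five rate, and watch them for a week in the growth room. Growth on a seed-free set identifies that step, while growth only beside seeds implicates the lot.

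Meanwhile, switch to single-use autoclaved aliquots and stratify on the sealed plates, so one dirty seed cannot inoculate a whole tube. Remove chaff, dry off condensation, and return to your shorter bleach time, using a fresh bottle with 0.05% Tween 20 for better wetting. For stubborn lots, try chlorine gas for about three hours in a sealed container inside a fume hood, using 100 mL bleach and 3 mL concentrated HCl. Test germination on spare seed first. Neither method reliably reaches microbes under the coat, but 0.1% Plant Preservative Mixture in the medium can suppress them, at some risk of slower growth.

Sow the small stocks a portion at a time, with a few well-spaced seeds per plate on sucrose-free medium, which slows contaminants. Inspect daily and move clean seedlings to fresh plates as soon as anything appears, opening mouldy plates away from the shared hood. If a stock is nearly gone, sow it straight onto soil and bulk it up. Fresh seed, kept dry as it ripens, is usually much easier to clean.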